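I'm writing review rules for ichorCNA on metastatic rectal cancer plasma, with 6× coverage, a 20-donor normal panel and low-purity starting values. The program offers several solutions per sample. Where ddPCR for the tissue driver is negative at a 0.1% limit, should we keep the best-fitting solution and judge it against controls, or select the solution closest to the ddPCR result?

Your second rule makes a measurement of many sites conform to a measurement of one. If that one site is unrepresentative, forcing agreement erases the very evidence that would tell you so.

Here a convincing 20% profile could be replaced by a near-zero fit. Driver-negative plasma does sometimes carry substantial tumor signal, though why remains uncertain, and you would report those patients as having almost none.

Keep the best fit, because ddPCR's limit doesn't bound tumor fraction. For controls, use healthy donors beyond your 20 and patients independently known to have low burden. You need them because even your settings can leave a floor near 5%, whereas other datasets fall to zero with tumor DNA present. Call estimates on your floor unquantifiable, and treat those well clear of it as plausibly real, checking them against tissue profiles and adjacent draws.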